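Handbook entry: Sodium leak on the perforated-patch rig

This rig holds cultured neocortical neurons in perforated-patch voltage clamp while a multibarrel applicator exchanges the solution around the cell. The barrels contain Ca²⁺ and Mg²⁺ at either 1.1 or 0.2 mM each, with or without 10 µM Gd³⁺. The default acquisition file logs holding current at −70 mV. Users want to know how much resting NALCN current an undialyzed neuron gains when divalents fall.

Replace the default file with a voltage series. Low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. It opposes NALCN near rest, so holding current may show as little as a third of the gain, however many cells you record.

1. Put 1 µM TTX in every barrel, because low divalents move sodium channel window current toward rest.
2. Once access is stable, step from −70 mV for 50 ms to voltages from −100 to −50 mV, 10 mV apart. Disable leak subtraction, which would remove your signal.
3. Run the series in all four solutions and average the last 5 ms of each step.
4. Calculate D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] per cell. This isolates the Gd³⁺-sensitive response, which can contain both currents.
5. Look for reversal well below 0 mV, or outward current that rises and fades at −60 to −50 mV. Either indicates contamination. Evidence for this unidentified current is limited, so check your own cells. If D is linear and extrapolates to zero near 0 mV, the direct reading is adequate.
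6. Otherwise, anchor at −100 mV, where contamination appears minimal. Use ΔI_NALCN(V) = D(−100) × (V − E)/(−100 − E), with reversal potential E = 0 mV. **At −70 mV, the estimate is 0.7 × D(−100).** Fitting all the voltages would restore the bias.
7. Confirm that D(V)/(V − E) plateaus at the most negative steps. If it does not, the anchor is doubtful, so step further negative and mark the estimate unresolved.
8. Inspect hyperpolarizing steps for decaying inward current. Scaling assumes constant conductance, but NALCN in cell lines can lose conductance with hyperpolarization, which could leave the estimate nearly threefold low. Passing these checks does not prove constant conductance up to rest.
9. Report the scaled and direct values together. The estimate is rough and is not an upper bound. Other Gd³⁺-sensitive currents could also inflate it, so firm attribution needs knockout or knockdown.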